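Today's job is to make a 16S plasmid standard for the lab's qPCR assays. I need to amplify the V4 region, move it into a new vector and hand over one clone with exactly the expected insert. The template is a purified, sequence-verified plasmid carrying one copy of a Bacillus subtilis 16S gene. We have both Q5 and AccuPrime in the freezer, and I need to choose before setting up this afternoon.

I will amplify with Q5, because base fidelity matters most for this job. Any misincorporation in the molecule I clone will be inherited by every copy of the standard.

Seeing 16S and these two enzymes does remind me of chimeras. In community PCR, an unfinished product can prime on a related gene from another organism, and a more accurate enzyme may make more of those hybrids. For that work I would compare enzymes on a mock community. My template, however, is one verified plasmid with one copy of the gene. A partial product that anneals to another copy finds the same sequence and is completed correctly. There is no second parent, so a mock comparison would tell me nothing useful.

I will follow the manufacturer's conditions with a modest cycle number, check for a single band and purify it. Q5 leaves blunt ends, so I will use a blunt cloning vector. Then I will sequence a few clones across the insert in both directions and keep one that matches exactly.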